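Two arginines are routinely mutated together to stop the scaffold protein TKS5 binding lipids. It then fails to reach endosomes, so lipids seem essential. In fact, one arginine supports association with a membrane protein, and that loss explains most of the failure.

In fly neurons, sustained silencing of one gene for transmitter release can lower its partners too, possibly because they are regulated together. Blaming the target alone risks exaggerating its role. The mechanisms differ, but each intervention is broader than its label.

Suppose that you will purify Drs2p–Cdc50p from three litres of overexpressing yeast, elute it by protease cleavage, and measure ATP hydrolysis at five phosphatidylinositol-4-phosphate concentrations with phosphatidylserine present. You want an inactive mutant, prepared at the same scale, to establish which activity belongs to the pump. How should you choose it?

Ask what else inactivation could cost.

| Case | Intended loss | Additional loss |
|---|---|---|
| TKS5 | Lipid binding | Protein association |
| Fly neurons | One gene product | Its partners |
| Drs2p | Catalysis | Potentially the complex itself |

Losing the complex also removes contaminants bound to it, so their activity could be assigned to the pump.

For Drs2p, the outcome depends on the residue. D560N, at the phosphorylation site, sharply reduces expression and yield of both subunits, by an unconfirmed mechanism. E342Q, in the dephosphorylation motif, is inactive and purifies normally, so choose it. Run pilot eluates from equal culture volumes beside a wild-type dilution series, because loading equal amounts of Drs2p would conceal any shortfall.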